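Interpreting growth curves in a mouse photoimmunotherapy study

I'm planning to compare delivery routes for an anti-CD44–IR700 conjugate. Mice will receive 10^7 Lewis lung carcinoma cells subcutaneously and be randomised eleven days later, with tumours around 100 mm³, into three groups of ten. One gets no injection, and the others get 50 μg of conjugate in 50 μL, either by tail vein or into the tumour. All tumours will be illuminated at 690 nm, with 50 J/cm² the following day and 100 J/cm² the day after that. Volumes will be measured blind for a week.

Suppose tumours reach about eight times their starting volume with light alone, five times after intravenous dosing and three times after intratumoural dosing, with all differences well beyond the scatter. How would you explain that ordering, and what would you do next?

IR700 conjugates kill mainly by damaging the membranes of cells they are bound to when the light arrives. All three groups receive the same illumination, so the natural explanation lies in how much conjugate is on the tumour cells.

After intravenous dosing, antibody must leave the vessels and penetrate the tumour, while CD44 on leukocytes and normal tissues competes for it. As a rough estimate, a 0.1 g tumour might collect around one percent of the dose, or 0.5 μg. Direct injection could leave many times that amount even if most of it leaked or drained away.

Since 50 μL is half the tumour's volume, could the injection itself account for the advantage? Ending at threefold rather than fivefold would take the equivalent of destroying about 40% of the growing tumour, or stalling it for nearly two days at the control growth rate. A single aqueous injection causes a needle track and temporary swelling, with the fluid escaping or being absorbed over hours. Lewis lung carcinoma readily grows through such local injury, so this is very unlikely to explain the gap.

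Next, I would image IR700 fluorescence just before illumination and examine sections from a few additional mice for conjugate distribution and for necrosis after light. That would connect delivery to killing. I would then follow regrowth and survival to humane endpoints, since even the best group's tumours tripled, and try lower intratumoural doses and repeat cycles to see whether you can save conjugate or prolong control.

The ordering indicates that photoimmunotherapy works by both routes and that intratumoural delivery is more effective at this dose, most likely because it puts more conjugate on the tumour cells. Final volumes are about 38% below light alone with intravenous dosing and 63% below with intratumoural dosing, so I would take the intratumoural route forward.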